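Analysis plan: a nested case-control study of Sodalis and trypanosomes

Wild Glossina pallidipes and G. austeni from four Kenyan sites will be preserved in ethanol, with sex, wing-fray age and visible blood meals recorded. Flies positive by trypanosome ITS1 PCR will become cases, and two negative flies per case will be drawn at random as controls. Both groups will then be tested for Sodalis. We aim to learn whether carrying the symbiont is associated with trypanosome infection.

Case status will be assigned from an extract of the head plus proboscis. With whole flies, the case group could include insects that had only ingested parasites, which could distort the association. Working experience indicates that an infected meal remains detectable for up to eight days in the abdomen, compared with around a day in the head. The same head extract will serve for the Sodalis haemolysin PCR, run for 30 cycles with annealing at 54 °C.

Before selecting cases, we will run both assays on a subset of matched heads and abdomens. Heads will stand as the sample if abdomen-only trypanosome positives gather among fed flies while head positives do not. We will drop freshly fed flies if head results also follow feeding, and dissect fresh midguts if abdomen-only positives are frequent irrespective of feeding. If heads miss Sodalis, we will add abdomens for that assay.

Each trypanosome species will have its own logistic regression on Sodalis status, sex, age and a combined site-and-fly-species factor. We will present the odds ratios as associations between detection of symbiont DNA and detection of parasite DNA.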